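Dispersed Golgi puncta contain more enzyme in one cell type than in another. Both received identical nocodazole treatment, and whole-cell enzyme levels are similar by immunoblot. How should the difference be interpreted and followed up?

My first guess is that a similar amount of enzyme is shared among fewer puncta in the brighter cell type. Mini-stacks form at ER exit sites, whose number varies between cell types, so brighter puncta needn't mean a higher enzyme concentration in the cisternae.

I'd co-stain for the enzyme, GM130 and Sec16, then measure punctum number, length, background-subtracted integrated intensity and the punctate fraction of total enzyme. Use identical, unsaturated z-stacks of about 30 cells per type in three experiments.

- Fewer, brighter puncta with the same summed signal and enzyme-to-GM130 ratio suggest larger stacks or several unresolved stacks per spot. Mini-stacks can stay paired after nocodazole, though perhaps not in every cell type, so look for double-length, doubly bright puncta. STED or EM will separate pairs from large stacks. If pairs are present, divide summed enzyme signal by total stacks, counting each pair as two.
- A higher punctate fraction suggests that the other cell type holds more enzyme elsewhere, usually the ER. Check with an ER marker and untreated cells.
- More total signal per cell may reflect cell size, because blots loaded by protein mass hide differences per cell. Repeat with equal cell numbers.
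- Large central remnants suggest incomplete dispersal, since identical treatment can act differently. Stain tubulin, compare two, four and six hours, and try 30 minutes on ice before warming in nocodazole.

I'd claim true enrichment only if the enzyme remains higher relative to a second Golgi marker in resolved single stacks, ideally confirmed by immunogold labelling density.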